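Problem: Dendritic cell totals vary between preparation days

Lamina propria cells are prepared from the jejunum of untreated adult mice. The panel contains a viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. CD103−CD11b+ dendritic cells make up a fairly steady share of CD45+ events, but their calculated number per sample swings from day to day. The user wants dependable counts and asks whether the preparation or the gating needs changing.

Standardize cell recovery and counting, and keep your existing gates. A steady frequency with a swinging total usually points to variable yield or counting error.

The identity of this population becomes a concern in the colon. There, about 30% of the conventional gate is CD14+, mixing CD26+ dendritic cells with CD26− macrophages that lack CD64, and both CD14 and CD26 are needed to separate them. Your tissue is jejunum. Both CD14+ subsets are essentially absent from the steady-state small intestine, so ordinary CD64 exclusion is adequate.

1. Take the same measured length of jejunum from each mouse, and remove fat and Peyer's patches, which would contribute cells from outside the lamina propria.
2. Strip the epithelium for a fixed time, then rinse away the EDTA, because carryover inhibits collagenase.
3. Hold the enzyme batch, concentration, temperature, agitation and digestion time constant. Too little digestion leaves cells in the tissue, and too much kills them.
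4. Filter the suspension, keep it cold and record the fraction taken for staining.
5. Add a known number of thoroughly mixed counting beads after the final wash, and mix again just before acquisition, because beads settle.
6. Gate live, lineage-negative CD45+MHCII+ singlets and exclude Ly6C+ and CD64+ cells. Select CD11c+CD24+ cells and then CD103−CD11b+ cells, setting boundaries with staining controls.
7. Calculate recovered dendritic cells as (gated events ÷ bead events) × beads added ÷ fraction stained. Divide by tissue length if you want cells per centimetre.
8. Run duplicate tubes from one digest. Disagreement between them implicates pipetting, washing or bead handling, while agreement points back to tissue preparation or differences between animals.

Process mice from every experimental group on each day, so that remaining variation in yield does not mimic a group effect. Report the result as CD103−CD11b+ dendritic cells recovered.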